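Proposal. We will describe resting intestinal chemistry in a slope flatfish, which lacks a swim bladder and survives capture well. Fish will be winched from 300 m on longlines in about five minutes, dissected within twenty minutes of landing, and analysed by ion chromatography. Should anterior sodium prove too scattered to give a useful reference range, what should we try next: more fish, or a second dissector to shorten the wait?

Review. Both options leave untouched the journey between the habitat and the bench. When retrieval itself can change a specimen, quicker processing preserves the changed state, and more replicates merely estimate it more precisely.

Your fish will be towed through seawater at about a metre per second. In angled fish, even without a swim bladder, such an ascent can leave the anterior intestine high in sodium, chloride and osmolality and low in magnesium, probably because seawater is pushed in. I can only suspect this in your flatfish, but unequal intake could explain scatter. Worse, uniform hauling might give you a narrow range that is much too high, together with a convincing false absorption gradient.

Try recovery next. Put most of the catch directly into aerated seawater at bottom temperature, and dissect the remainder on deck as a capture-affected comparison. Holding for nine days to seven weeks is workable in angled fish, but the minimum is unknown, so stagger sampling and look for a plateau. Withhold food and handling for at least four days beforehand, and collect blood and separate segments identically in both groups. Anterior fluid roughly 100 mOsm/kg above plasma on deck, with the gap closing after holding, would support my suspicion. Draw the reference range from the recovered fish.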